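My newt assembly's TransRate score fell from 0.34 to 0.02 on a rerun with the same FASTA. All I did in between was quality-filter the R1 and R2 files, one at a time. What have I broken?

You have almost certainly broken the read pairing. Filtering R1 and R2 separately removes different reads from each, so mates fall out of order and TransRate sees few properly mapped pairs. Your assembly is unaffected.

1. Confirm by comparing read counts and IDs at the start and end of both files. Equal counts alone don't prove they match.
2. Refilter the original files together with fastp or Trimmomatic in paired mode. If the originals are gone, resynchronise the filtered files with BBTools repair.sh.
3. Rerun TransRate on the paired outputs only, in a fresh directory so that old alignments aren't reused.

The score should return to around 0.34. Redo any mapping or quantification that used the mismatched files, too.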